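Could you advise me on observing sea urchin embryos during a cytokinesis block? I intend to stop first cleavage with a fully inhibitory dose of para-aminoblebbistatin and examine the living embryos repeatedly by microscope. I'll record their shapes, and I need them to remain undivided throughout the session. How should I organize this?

Shield the culture and test your illumination first. Intense white fiber-optic light starts arrested purple urchin embryos constricting within 5–7 minutes, and division can follow without washout. Ordinary microscope light remains an open question. Expose one aliquot as planned, keep another dark at equal temperature, and score both for deep furrows or division after solvent controls cleave.

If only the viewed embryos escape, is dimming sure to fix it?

No. No safe threshold is known, and heat may contribute. Try reducing both, retest, and use only an exposure that leaves the embryos arrested.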